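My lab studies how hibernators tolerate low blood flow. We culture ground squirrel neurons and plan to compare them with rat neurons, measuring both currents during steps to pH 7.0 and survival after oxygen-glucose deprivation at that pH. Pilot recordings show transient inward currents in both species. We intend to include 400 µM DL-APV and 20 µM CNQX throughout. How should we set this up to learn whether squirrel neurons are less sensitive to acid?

The most useful change is to replace DL-APV with the pure D-isomer. L-APV increases the response of the acid-sensing channel ASIC1a near pH 7.0, as do glutamate, aspartate, NMDA and AMPA. With the racemate present, an apparent species difference in acid sensitivity could reflect a difference in drug response.

First, put 50 µM D-APV and 10 µM NBQX in all recording solutions. Add 10 µM LY341495 if you need metabotropic receptors silenced. Avoid CGS19755, because it also prevents glutamate from potentiating ASIC1a.

Second, titrate the complete solutions to agree within 0.02 pH units. A tenth of a unit can nearly double these currents.

Third, validate CNQX if you prefer to keep it. Step from pH 7.4 to 7.0 at intervals longer than a minute, with and without glutamate, preferably in cells that express ASIC1a but no glutamate receptors.

Fourth, establish that an ASIC blocker eliminates the current in each species. The evidence for potentiation is slim and may not extend to squirrels, so also apply the two APV isomers separately. Stay at pH 7.0 for this, as peaks saturate below about 6.5 and the effect disappears.

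Fifth, give each species four survival groups: vehicle, D-APV, the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL, and the combination. Check beforehand that the inhibitor works on squirrel currents. If D-APV protects only in its presence, suspect a masked NMDA receptor contribution.

Finally, sample glutamate at the end of deprivation. Even a cocktail with no direct effect on ASIC1a can push glutamate up severalfold and worsen death through that channel. Squirrel neurons might therefore survive better simply because they release less glutamate. Attribute their tolerance to lower acid sensitivity only if the currents in D-APV and the ASIC-dependent share of death both support it once glutamate levels are taken into account.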